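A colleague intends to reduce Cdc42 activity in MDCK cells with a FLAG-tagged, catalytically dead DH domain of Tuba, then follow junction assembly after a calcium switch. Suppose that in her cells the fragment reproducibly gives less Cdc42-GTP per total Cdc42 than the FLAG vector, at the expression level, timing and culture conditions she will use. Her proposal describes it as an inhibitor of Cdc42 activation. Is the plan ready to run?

Readings like hers come from transfecting parallel dishes, lysing them together, capturing GTP-bound Cdc42 on effector-coated beads, and dividing that signal by the total Cdc42 in each lysate. The tag-only dish shows where activity sits without the fragment.

Trouble comes when someone skips this comparison and infers inhibition from the mutation. An overexpressed dead βPIX DH domain actually boosts active Cdc42 in PC12 cells, likely through the release of endogenous exchange factors held in check by myosin II. Someone who assumed it was dominant negative could blame a phenotype on too little Cdc42 activity when there was more. Laboratories do not all see the same thing, so each should establish the direction in its own cultures.

My colleague has that information. Her fragment lowers the normalized signal relative to the tag, does so reproducibly, and does so under the conditions of the junction experiment. Her description rests on a measurement, and the behavior of a different fragment in PC12 cells does not overrule it.

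I recommend approving the plan as written. She should perform the calcium switch with the fragment as her inhibitor and score junctions against the FLAG controls.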